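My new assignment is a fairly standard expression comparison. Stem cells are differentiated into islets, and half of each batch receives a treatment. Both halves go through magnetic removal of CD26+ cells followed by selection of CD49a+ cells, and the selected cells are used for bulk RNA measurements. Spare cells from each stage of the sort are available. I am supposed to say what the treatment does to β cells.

Before interpreting anything, I need to know what else gets selected. The tidy picture has α cells leaving with CD26 and δ cells running through, yet δ cells can end up in the CD49a+ fraction, perhaps at one or two cells in ten. The evidence is limited and inconsistent across labs, so I will get my own number.

My instinct was to stain insulin with SLC18A1 to catch enterochromaffin cells. That would leave δ cells as anonymous double-negatives. Somatostatin gets the second channel instead.

On sparse coverslips, I will count a few hundred DAPI+ cells per sample and calculate the proportions with insulin alone, somatostatin alone, both and neither. qPCR for INS, GCG and SST across the three fractions will show where each cell type went. If many cells have neither hormone, or GCG stays high, another aliquot gets SLC18A1 and glucagon.

Above all, I must compare the somatostatin-only proportion between treated and control samples. If it moves, SST and HHEX could appear regulated without any change in β cells. Given enough replicates, I will include it as a covariate.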